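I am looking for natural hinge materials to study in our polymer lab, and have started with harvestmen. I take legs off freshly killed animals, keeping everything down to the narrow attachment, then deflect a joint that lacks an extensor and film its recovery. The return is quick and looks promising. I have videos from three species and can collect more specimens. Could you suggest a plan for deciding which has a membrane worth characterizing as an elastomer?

A severed leg can still be a working hydraulic system. Where its base is narrow, hemolymph may remain inside with no seal added, and bending supplies the pressure for the return stroke. Your videos could therefore make an unremarkable membrane look like an excellent elastomer. I would screen all three species separately, as follows.

1. Prepare relaxed specimens with ethyl acetate vapor and work in buffered saline. Avoid ethanol fixation, which shortens muscle. Look at how wide the opening of the basal segment, the coxa, is. Use a consistent deflection for every video.
2. Record the leg on the body, both at rest and while raising trunk pressure.
3. Take it off with the coxa complete and record successive bends in sequence. A return that grows slower may mean fluid is seeping out.
4. Trim off the coxa and record again. An immediate loss of speed suggests that retained fluid was responsible.
5. Cut out your chosen joint through the midpoints of its two segments. Keep glue and clamps from closing the ends. This is your main selection test, because a quick return with both ends open supports elastic storage.
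6. In joints that pass, slit the ventral membrane without harming the dorsal hinge. If recovery disappears, that membrane is your candidate material.

If a species slows at step 4 and fails step 5, describe its recovery as probably due mainly to pressure generated by bending. Until you run those steps, claim only passive recovery independent of the trunk, with local pressure the likely cause.

This approach has only slight, qualitative support, from millipedes and centipedes, and cuts can damage a real spring. Verify your choice with torque measurements over a range of angles at set pressures. Recovery times will not tell you the membrane's fraction of the force, and a walking animal may also exploit body pressure or the ground.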